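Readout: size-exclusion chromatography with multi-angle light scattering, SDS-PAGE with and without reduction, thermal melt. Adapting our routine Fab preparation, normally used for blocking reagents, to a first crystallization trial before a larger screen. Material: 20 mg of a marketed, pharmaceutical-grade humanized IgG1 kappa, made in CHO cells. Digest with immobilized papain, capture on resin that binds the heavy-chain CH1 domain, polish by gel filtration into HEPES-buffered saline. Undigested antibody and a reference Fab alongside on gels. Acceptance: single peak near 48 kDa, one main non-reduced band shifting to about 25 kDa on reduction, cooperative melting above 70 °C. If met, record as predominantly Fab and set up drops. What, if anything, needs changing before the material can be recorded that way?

The contaminant most able to pass for your Fab is Fc, since it is also about 50 kDa, gives chains not far above 25 kDa on reduction and would barely separate by gel filtration. However, it has no CH1 domain, so it should flow through your capture resin. Undigested IgG, singly cleaved antibody and any F(ab′)₂ will bind, but at roughly 100–150 kDa they are separable in the polishing step and would be evident by light scattering and on the non-reduced gel.

Overdigestion is the next possibility. Immobilizing the papain lets you remove it, and two further purification steps limit carryover into the drops. Substantial internal clipping would give smaller bands on reduction, which you would see against the reference Fab. The cysteine normally used to activate papain can open some of the interchain disulfide, but your requirement for one main non-reduced band covers that, while the cooperative melt supports a folded product.

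Papain can also leave slightly different hinge ends, which none of your readouts would resolve. Those might influence crystal quality, but the molecules are still Fab, and that uncertainty is reasonable to accept in a first trial. The conserved CHO glycan leaves with the Fc, and substantial Fab glycosylation would tend to show as extra mass or a shifted band. A pharmaceutical-grade monoclonal also gives you a single sequence and very little starting impurity.

As for quantity, 20 mg of IgG contains about 13 mg of Fab. Even half of that gives over 600 µL at 10 mg/mL, which is plenty for initial drops.

Nothing needs changing. If the preparation meets your acceptance criteria, record it as predominantly Fab and set up the trial.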